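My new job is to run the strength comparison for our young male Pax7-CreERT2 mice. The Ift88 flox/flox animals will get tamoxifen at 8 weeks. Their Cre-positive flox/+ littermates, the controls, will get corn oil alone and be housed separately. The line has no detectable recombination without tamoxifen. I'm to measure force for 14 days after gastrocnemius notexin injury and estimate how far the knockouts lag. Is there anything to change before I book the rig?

I should keep these controls and run the comparison as planned. Flox/+ males become a poor reference when tamoxifen activates Cre and removes one Ift88 copy from their muscle stem cells. Ciliation and strength recovery then drop partway toward the knockout's, which hides some of the effect. Mine will only see oil, and the allele doesn't recombine on its own in this line, so they keep two working copies. I'll book the rig, divide each mouse's force by its pre-injury value, and compare the knockouts with the oil-treated group.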